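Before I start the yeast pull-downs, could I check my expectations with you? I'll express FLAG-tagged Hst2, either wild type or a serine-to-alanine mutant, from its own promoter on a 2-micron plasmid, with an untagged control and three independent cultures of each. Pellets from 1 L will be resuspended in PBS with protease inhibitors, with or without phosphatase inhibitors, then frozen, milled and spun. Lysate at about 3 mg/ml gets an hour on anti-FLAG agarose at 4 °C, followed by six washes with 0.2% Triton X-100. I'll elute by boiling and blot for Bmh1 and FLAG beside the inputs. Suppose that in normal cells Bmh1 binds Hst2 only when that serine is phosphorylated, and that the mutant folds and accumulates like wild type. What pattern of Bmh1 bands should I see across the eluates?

A 2-micron plasmid may raise Hst2 roughly tens of times above normal, even with its own promoter, which could favour weak associations. However, 14-3-3 proteins such as Bmh1 contact the phosphate directly and typically prefer phosphorylated sites by orders of magnitude. Extra alanine mutant is unlikely to overcome that preference, especially through six detergent washes. Since the wild-type interaction is assumed to occur normally, overexpression should mainly improve its detection.

Dephosphorylation after lysis matters more, because phosphatases remain somewhat active during thawing and the hour on beads. Cold, the phosphate in PBS and shielding by bound Bmh1 all slow the loss, so omitting inhibitors need not abolish binding.

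The expected pattern is a clear Bmh1 band, at about 30 kDa, in the wild-type eluate with phosphatase inhibitors, and a weaker, possibly undetectable, band without them. The mutant and untagged eluates should show only background under both conditions. Bmh1 should be similar across all inputs, and FLAG recovery should be comparable for wild type and mutant and absent from the untagged control. The pull-downs can go ahead as planned.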